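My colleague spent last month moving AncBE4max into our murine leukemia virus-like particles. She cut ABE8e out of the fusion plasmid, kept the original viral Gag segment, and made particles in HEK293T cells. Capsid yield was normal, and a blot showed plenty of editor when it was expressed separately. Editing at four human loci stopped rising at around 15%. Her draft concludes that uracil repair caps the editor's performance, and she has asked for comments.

The conclusion is premature because nothing here measures packaged editor. Normal capsid yield can come from the helper alone. The blot omits Gag, whose native codons can limit translation of the fusion, and fast-acting ABE8e may have masked that weakness. Even the plateau could reflect uptake saturated by particles carrying little cargo.

She should rebuild the fusion with human-optimized Gag codons, changing no amino acids, no other elements and nothing in the helper. This can roughly double AncBE4max content, although the evidence spans few cell types and editing gains depend on the locus.

She should then make both versions together and compare their editor-to-p30 ratios by ELISA. Dose curves should follow, with a comparison of all four loci at matched p30, each paired with itself.

Higher cargo and higher editing would show that supply had been limiting. If cargo is unchanged, she should check fusion expression and adjust the fusion-to-helper ratio. Repair becomes a strong candidate if cargo rises without editing, and even then guide loading, release and deaminase activity need checking. For now, 15% describes only her formulation.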